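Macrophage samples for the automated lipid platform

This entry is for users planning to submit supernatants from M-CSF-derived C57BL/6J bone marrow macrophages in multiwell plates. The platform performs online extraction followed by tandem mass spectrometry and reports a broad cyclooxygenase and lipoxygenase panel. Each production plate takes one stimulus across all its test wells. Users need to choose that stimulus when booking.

1. Plan on 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours, because the usual 15 minutes of 2.5 µM A23187 yields substantially less overall.
2. Verify this on cells from at least three same-sex mice, as laboratories report conflicting rankings.
3. Run each stimulus for both durations, since ionophore could catch up if exposure time underlies the difference.
4. Include vehicles, cell-free blanks and viability measurements to expose background and damage.
5. Book conditioned medium unless ionophore's best blank-subtracted target yield is as good or better with viable cells.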